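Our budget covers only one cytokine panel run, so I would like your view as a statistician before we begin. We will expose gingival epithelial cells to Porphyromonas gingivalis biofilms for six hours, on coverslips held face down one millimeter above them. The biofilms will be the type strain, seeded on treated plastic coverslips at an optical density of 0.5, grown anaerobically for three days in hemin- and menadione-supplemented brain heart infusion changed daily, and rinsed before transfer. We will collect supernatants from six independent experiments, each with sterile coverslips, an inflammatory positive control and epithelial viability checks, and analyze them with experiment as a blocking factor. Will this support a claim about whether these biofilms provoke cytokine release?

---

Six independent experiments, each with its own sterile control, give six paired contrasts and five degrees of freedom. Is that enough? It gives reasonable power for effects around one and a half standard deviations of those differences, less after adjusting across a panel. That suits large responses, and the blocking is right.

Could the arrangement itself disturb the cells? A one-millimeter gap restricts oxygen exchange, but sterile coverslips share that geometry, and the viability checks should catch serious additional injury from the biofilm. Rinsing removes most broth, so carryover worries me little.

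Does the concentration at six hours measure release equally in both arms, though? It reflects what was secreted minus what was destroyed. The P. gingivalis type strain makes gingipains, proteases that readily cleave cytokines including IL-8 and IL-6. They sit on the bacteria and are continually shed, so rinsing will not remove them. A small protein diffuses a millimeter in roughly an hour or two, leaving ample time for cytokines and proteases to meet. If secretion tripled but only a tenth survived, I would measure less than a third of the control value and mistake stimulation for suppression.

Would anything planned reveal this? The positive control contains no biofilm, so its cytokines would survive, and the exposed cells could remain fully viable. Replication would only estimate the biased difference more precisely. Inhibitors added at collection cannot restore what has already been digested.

Before testing for that loss, I need to know how much biofilm there will be. Every listed control concerns the epithelial cells or the apparatus, and none shows that bacteria remain on the rinsed plastic. Because all six experiments share one seeding recipe, a fault there would repeat in every block.

Is an optical density of 0.5 suitable? No calculation from your protocol answers that. Experimental evidence indicates, unexpectedly, that crowding this strain at the start can reduce or prevent biofilm formation, and that 0.01 takes hold despite daily medium changes. Support for this is slight and the mechanism is unsettled, but sparse coverslips should prompt a trial of fewer cells first.

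I would save your single run for biofilms started at around 0.01. Verify that choice against 0.1 and 0.5 in three independent cultures, scoring crystal violet after the rinse, and run a cheap cytokine recovery ELISA to gauge proteolysis. I cannot be sure your present density would fail, but without those checks a low reading would be uninterpretable.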